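Seeing no product, you might decide that the enzyme is dead. Take ProcM, which forms rings in peptides. Give it a peptide bearing a FLAG detection tag and it can fail, possibly because of the tag's charge. Use an HA tag and it works. The general point is that molecules encounter the whole construct, including whatever we added for our convenience.

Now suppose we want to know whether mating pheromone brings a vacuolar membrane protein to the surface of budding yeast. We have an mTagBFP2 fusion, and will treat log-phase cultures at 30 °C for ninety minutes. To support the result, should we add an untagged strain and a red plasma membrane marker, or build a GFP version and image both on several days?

Notice that the first option never varies the attachment. Since attachments can make or break contacts, their effects remain tangled with those of the protein. Our vacuolar protein is the peptide in this story, and mTagBFP2 is its FLAG. Untagged cells exclude autofluorescence, and the marker tells you where the light comes from. Both controls could pass while you announce a route that the natural protein never takes.

And here is something you couldn't deduce from the peptide. Many mTagBFP2 fusions in this yeast turn up spuriously at the plasma membrane, in one experiment but not the next. We don't know why, so don't borrow the charge explanation.

Choose the second option. Change only the fluorescent protein, with the same promoter, linker, terminus and copy number. Put both strains under the microscope, with and without pheromone, on at least three days, and score the proportion with rings day by day. You may claim relocalization when it repeatedly follows pheromone in green as well.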